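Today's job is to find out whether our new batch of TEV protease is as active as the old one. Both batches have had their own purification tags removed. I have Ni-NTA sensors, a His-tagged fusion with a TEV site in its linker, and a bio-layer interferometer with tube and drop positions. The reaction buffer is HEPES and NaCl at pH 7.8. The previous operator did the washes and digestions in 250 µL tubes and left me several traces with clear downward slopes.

Before reusing that routine, I should ask whether a falling signal could mean anything besides cutting. His-tagged protein does leach from Ni-NTA at around pH 5.5, because acid weakens the tag's hold on nickel. Under those conditions, tubes inflate the apparent rate, and the final wash and digestion are better done in 4 µL drops.

My buffer is at pH 7.8, where the tag binds well, and it contains no chelator. The cause of that trouble is absent, so I will keep the tubes. They also spare me any concern about evaporation.

1. I will prepare enough buffer for the baseline, washes and enzyme dilutions, so that changing solutions causes little optical shift.
2. I will record a 30-second baseline in a 250 µL tube, shaking at 2200 rpm throughout.
3. I will load substrate to saturation, trying 14 µM for 60 seconds. A drop is fine for this step because it saves protein.
4. I will wash in a tube for 60 seconds to clear the excess, then in a fresh tube for 30 seconds to establish the starting level.
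5. I will move to a tube of protease and record the decline.
6. I will fit the early linear part, initially trying 2 to 10 seconds, and take −Δsignal/Δtime in nm/s. From that I will subtract the rate of an ordinary buffer-only tube blank, which should be small.

A short dilution series will show where rate is proportional to enzyme concentration. Within that range, I will run both batches in replicate at equal concentration and equal loading, then report the new rate divided by the old one.

The traces should end above the original baseline because the tagged fragment stays behind. I will call the result relative activity, since the poorly defined substrate concentration on the surface does not support Km or kcat.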